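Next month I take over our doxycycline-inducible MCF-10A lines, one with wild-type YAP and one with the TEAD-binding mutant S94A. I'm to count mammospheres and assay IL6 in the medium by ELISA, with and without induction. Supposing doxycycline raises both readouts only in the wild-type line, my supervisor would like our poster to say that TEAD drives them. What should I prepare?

I need TEAD1/3/4 shRNA before I write that sentence. In these cells, TEAD depletion increases both IL6 and mammospheres under overexpressed wild-type YAP, despite S94A inducing neither. The mutant also associates less with serum response factor, so its failure implicates only a region of YAP.

I'll give the wild-type line TEAD or control shRNA, run each with and without doxycycline to catch baseline shifts, and confirm that CYR61 and ANKRD1 decline. Any readout that YAP still induces will appear on the poster without the TEAD claim.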